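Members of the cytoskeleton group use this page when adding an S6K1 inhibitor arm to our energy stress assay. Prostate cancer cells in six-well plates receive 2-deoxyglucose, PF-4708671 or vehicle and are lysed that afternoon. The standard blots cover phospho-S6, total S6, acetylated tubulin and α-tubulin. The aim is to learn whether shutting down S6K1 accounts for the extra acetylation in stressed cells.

1. Also blot phospho-Thr389 and total S6K1. Both treatments lower phospho-S6, but stress lowers Thr389 phosphorylation while PF-4708671 raises it, so the drug cannot stand in for stress.
2. Expect the drug to reduce acetylation, possibly because it depletes the dephosphorylated S6K1 thought to support it.
3. Check this by dividing the treated acetylated-to-total tubulin ratio by the vehicle ratio, since the evidence covers only one line.
4. Do not conclude that acetylation needs catalysis, because altered phosphorylation may also disable the protein's non-catalytic functions.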